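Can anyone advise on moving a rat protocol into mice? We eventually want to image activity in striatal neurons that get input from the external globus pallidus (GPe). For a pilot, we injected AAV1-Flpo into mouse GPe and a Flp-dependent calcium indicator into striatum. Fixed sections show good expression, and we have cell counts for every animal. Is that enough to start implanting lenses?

Most people would first weigh the two projections, remember that AAV1 can travel retrogradely, and abandon the design because striatal output to GPe is so large. That can badly overstate contamination. In rats, 7 × 10^12 vg/mL appears to label predominantly GPe recipients. Reports from different labs conflict, however, so test your mice.

Begin by finding a feature on which the routes disagree. Trace GPe axons in one group, confirming that boutons carry VGAT rather than VGluT1 or VGluT2. Give another group 5% FluoroGold in GPe and wait at least four days. In rats, boutons strongly prefer matrix over striosomes, while back-labeled somata show no preference. If your two mouse patterns match, this test cannot help.

Otherwise, stain for mu-opioid receptor and count cells in striosomes and equally sized adjoining matrix, staying where the indicator virus spread. Work out matrix/(matrix + striosome) for each mouse. Values near FluoroGold's point to retrograde labeling. A strong shift toward the boutons supports imaging these cells as putative recipients, once a constitutive reporter confirms that your capsid transduces striosomes.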